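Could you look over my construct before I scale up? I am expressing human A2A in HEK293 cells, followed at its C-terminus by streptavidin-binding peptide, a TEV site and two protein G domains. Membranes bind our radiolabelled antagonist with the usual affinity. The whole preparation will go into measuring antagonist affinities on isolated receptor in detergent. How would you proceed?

Keep your construct. A bulky cassette on the A2A tail matters when the receptor has to signal, because it lowers agonist potency for cAMP, probably by hindering Gs. You are measuring antagonist binding to isolated receptor, which involves no G protein coupling, and this cassette leaves antagonist affinity intact.

Solubilise in dodecyl maltoside, clarify, capture on IgG and release with TEV. Then capture on streptavidin and elute with biotin, processing untransfected cells in parallel. Run the usual saturation curve to confirm that the receptor survived extraction, and start your measurements.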